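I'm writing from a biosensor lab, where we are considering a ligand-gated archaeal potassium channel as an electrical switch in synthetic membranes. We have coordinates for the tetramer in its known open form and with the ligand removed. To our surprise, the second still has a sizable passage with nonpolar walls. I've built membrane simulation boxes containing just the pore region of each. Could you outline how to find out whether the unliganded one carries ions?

The decisive thing is to let the protein relax before judging it. Restraining a cut-down pore feels safe, but the passage may shut by dewetting, which can require its helices to close in slightly. Prevent that, even with flexible side chains, and an off switch can appear on.

Put both boxes through this sequence:

1. Minimize, then spend about 50 ns filling the cavity with the backbone restrained at 1000 kJ/mol/nm².
2. Delete every protein position restraint. Simulate without voltage for at least 200 ns, following cavity waters, opposing inner-helix Cα distances, lining side-chain orientations and hinge hydrogen bonds until none is drifting.
3. Launch five to ten unrestrained replicas, each roughly 1 µs, in 1 M KCl at 300 mV. Use E = V/Lz, where Lz is box height. Convert N net crossings in time t to current with I = Ne/t, where e is the elementary charge.
4. If resources allow, add runs with restrained inner helices to quantify the effect of relaxation.
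5. Accept compaction only if it is limited, appears reproducibly, does not occur in the open form and keeps all four subunits assembled.
6. Watch for lipids slipping between subunits, as they can dry an open pore or collapse a closed one. If they do, put dummy atoms in the cavity that weakly repel lipid tail carbons alone. Verify water and current against unmodified replicas that lipids never entered. Disclose the entry, whose biological role is unsettled.
7. Confirm that hydration is similar at 150 mV and 0.15 M salt.

Score the relaxed pore as non-conducting when water content and current are both well beneath the open form's. Expect partial drying, with perhaps half the water remaining. Document the starting and relaxed conformations separately.

This recipe rests largely on one BK pore domain with CHARMM36m, so check your channel with bilayer recordings. The simulations cannot prove the natural closed state and may not resolve a gate at the filter or a bundle crossing.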